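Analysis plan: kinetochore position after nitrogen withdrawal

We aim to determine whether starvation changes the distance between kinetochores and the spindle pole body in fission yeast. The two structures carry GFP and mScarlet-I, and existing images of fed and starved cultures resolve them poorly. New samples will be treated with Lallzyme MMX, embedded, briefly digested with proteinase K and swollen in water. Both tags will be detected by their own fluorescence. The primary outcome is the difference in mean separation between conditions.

Wall digestion will proceed without protease inhibitors. Our proteinase K treatment is minimal, at 3 U/ml for 30 minutes at 37°C, and apparently relies on protease contaminating the Lallzyme to help loosen the cell interior. Suppressing that activity to save fluorescence could leave cells distorted or at about half their intended width, corrupting every distance.

We will instead preserve brightness by excluding detergent until after wall removal and including 0.05% fresh glutathione during polymerization. Proteinase K will be calibrated by tyrosine release from casein, with nominal dose equal to 3 U/ml divided by the active fraction.

A preparation will qualify for analysis only if cell width and nuclear diameter are both about five times those of unexpanded cells from the same condition. Separations will be divided by that preparation's measured factor, averaged per culture, and compared between conditions.

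Lallzyme's contribution is inferred from limited observations, so a pilot will include a PMSF-treated aliquot. If starved cells require different wall digestion, we will retitrate proteinase K.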